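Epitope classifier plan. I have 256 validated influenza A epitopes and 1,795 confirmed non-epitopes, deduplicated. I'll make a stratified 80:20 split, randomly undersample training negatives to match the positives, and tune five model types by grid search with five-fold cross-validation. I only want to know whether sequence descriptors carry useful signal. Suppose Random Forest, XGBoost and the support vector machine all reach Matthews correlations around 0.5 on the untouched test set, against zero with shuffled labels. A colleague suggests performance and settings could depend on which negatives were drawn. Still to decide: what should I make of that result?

Your split leaves about 205 positives and 1,436 negatives for training, so undersampling keeps roughly one negative in seven. Your colleague is right that another draw could change the selected settings and reorder closely matched models. But to overturn your conclusion, the draw would have to account for the whole distance from zero to 0.5. A random sample of 205 negatives should represent the pool reasonably well, and it has no way of being tailored to an untouched test set. I would roughly expect redraws to move the correlation by several hundredths. With about 51 positives and 359 negatives in the test set, its own sampling uncertainty is roughly plus or minus 0.1, which also leaves you well clear of zero.

The other thing I would consider is relatedness. Removing duplicates can leave overlapping peptides and strain variants on both sides of the split, and shuffled labels do not test for that. It could make the score optimistic for unfamiliar sequences. To explain everything, though, a substantial share of the test epitopes would need close training relatives with the same label, with the descriptors contributing nothing beyond recognising them. Some inflation is plausible, but relatives can also carry opposite labels, and properties such as charge and hydrophobicity do bear on immune recognition. A split grouped by sequence similarity becomes necessary if you want to claim performance on unrelated peptides.

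I would take the result as good evidence that the descriptors carry useful, moderate predictive signal within this influenza A collection. Agreement across the three models shows that it isn't peculiar to one algorithm. Report a Matthews correlation of about 0.5 with its interval, without declaring a winning model or treating the tuned settings as special. Repeating the negative draw ten or twenty times would cheaply put a number on your colleague's concern, but I would expect the conclusion to stay the same.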